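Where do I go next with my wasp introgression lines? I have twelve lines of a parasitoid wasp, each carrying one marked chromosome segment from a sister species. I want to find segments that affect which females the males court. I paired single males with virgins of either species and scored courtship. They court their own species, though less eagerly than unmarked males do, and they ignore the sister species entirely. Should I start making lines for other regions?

**Best answer:** Retest these lines first. One segment may shift preference yet fail to override every cue that makes males reject the sister species. Offer F1 hybrid females, after checking that they carry the donor cue and are courted sometimes but clearly disfavored.

Split each line's males evenly between F1 and own-species females. Subtract the fraction courting their own species from the fraction courting F1s, and look for positive differences, using Fisher's exact test with Holm correction. Take the other lines as your reference, since comparison with eager unmarked males confuses sluggishness with changed preference.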